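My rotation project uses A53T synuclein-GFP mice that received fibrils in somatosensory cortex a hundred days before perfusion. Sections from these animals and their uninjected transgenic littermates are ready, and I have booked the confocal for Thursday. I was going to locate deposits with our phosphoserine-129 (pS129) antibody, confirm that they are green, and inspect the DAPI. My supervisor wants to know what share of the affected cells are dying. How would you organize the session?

Search in green first, and reveal pS129 only after your inclusion list is fixed. Occasional inclusions lack that epitope and frequently accompany pyknotic nuclei, so searching by antibody skips dying cells.

Use the littermates to set cutoffs for bright, compact or flame-shaped GFP. Then report, per animal, the pyknotic share of all cells meeting those cutoffs, noting their pS129 status.

Before Thursday, add GFAP and NeuN to alternate sections so you can tally hosts separately. This late, most may be astrocytes, whose much longer survival can conceal heavy neuronal death.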